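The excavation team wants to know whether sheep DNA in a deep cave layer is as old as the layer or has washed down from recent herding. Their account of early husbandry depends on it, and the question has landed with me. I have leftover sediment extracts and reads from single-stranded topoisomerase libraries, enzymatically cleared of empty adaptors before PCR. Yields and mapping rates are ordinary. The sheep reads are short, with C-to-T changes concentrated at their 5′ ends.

The usual approach is to require C-to-T at both ends of single-stranded library reads and doubt anything that fails. Its flaw is the assumption that the preparation preserved both signals. If our cleanup used uracil-DNA glycosylase (UDG) and APE 1 against uracil-containing dimers, it could have erased the 3′ rise, and I might dismiss old sheep DNA because of our own chemistry.

UDG removes sample uracils as well as adaptor uracils. Prior copying does not ensure their record survives, because the second adaptor is attached to the original strand and the copy is completed after digestion. Why the 5′ signal persists is unknown. Normal yields and mapping rates cannot reassure me either way.

I will therefore confirm the enzymes in the bench record and remake a library from the same extract.

First, I need a short first adaptor, 5′-phosphorylated and HPLC-purified, whose uracil near the 5′ end is replaced by the abasic analogue dSpacer. I ligate it to the denatured DNA, make the copy with Taq, add the second adaptor and purify. With no UDG or APE 1 added, I give the PCR mix five minutes at 72°C for nick fill-in before the first denaturation. The amplifying polymerase must also tolerate uracil.

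Alongside it I run a blank, to confirm that dimers stay down without APE 1, and a range of inputs, since the spacer suppresses them less well than digestion when there is very little DNA.

Then I sequence shallowly and plot the two ends of the sheep reads separately, adding depth if those reads are too few. If 3′ C-to-T returns, the earlier asymmetry came from the preparation and is no argument for recent intrusion. If it does not, I must look further. Evidence for this artefact is limited, so I will wait for that check before answering. Even then, damage will support age without dating the DNA to that layer.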